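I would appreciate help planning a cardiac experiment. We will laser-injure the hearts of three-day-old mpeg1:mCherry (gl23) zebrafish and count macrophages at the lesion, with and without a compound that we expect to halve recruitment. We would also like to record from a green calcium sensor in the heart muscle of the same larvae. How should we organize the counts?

Most people would start by counting every red cell at the lesion. However, this reporter also labels some neutrophils, which inflates macrophage counts at tail wounds. On laser-injured hearts, only a few percent of labeled cells carry both this label and a green neutrophil label, so red alone may serve you.

Since you need green for the sensor, first cross gl23 to mpx:GFP (i114) for one clutch without it. Use your own laser settings and timepoint, with both compound and vehicle groups. Set thresholds and check bleed-through on single-transgenic siblings. In individual slices, count red-only cells (R) and cells evenly filled with both colors (D), leaving red cells with green inclusions in R. The relative overcount from red alone is D/R. Because this is the heart, confirm by timelapse that the double-positives are faster, rounder and less meandering than red-only cells before calling them neutrophils.

Give the green channel to the sensor provided D/R is negligible beside a halving in both groups.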